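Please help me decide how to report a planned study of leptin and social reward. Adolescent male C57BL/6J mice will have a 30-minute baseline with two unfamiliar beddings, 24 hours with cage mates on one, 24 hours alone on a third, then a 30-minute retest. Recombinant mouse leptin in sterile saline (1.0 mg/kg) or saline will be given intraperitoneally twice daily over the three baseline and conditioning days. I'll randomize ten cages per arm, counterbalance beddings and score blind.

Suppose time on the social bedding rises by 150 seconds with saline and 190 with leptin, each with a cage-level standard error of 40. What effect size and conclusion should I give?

The standard error of 40 seconds belongs to each arm, so the difference between arms is less precise: √(40² + 40²) is about 57 seconds. Your estimated leptin effect is 40 seconds, with a 95% confidence interval of roughly −80 to +160 seconds (18 degrees of freedom, p ≈ 0.49). The cage-level standardized effect is about 0.3.

Could too little leptin be hiding an effect? It clears within hours, but 1 mg/kg should raise circulating levels far above normal after each of the six injections, and young, lean mice are leptin-responsive. Nothing here suggests inactive material, and your conclusion concerns this regimen, so underdosing doesn't change the report.

I would write: “Time on the social bedding increased in both groups. Leptin at 1.0 mg/kg twice daily did not detectably alter this increase (difference 40 seconds, 95% CI approximately −80 to +160; ten cages per arm).” Describe the leptin effect as inconclusive, because that interval allows anything from roughly halving to doubling the saline response.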